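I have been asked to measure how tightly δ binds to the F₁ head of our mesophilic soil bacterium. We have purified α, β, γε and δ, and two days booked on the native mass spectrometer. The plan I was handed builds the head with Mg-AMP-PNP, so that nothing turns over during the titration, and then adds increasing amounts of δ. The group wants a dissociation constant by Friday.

Ordinarily I would trust any analogue, since assembly needs only nucleotide binding, but AMP-PNP can leave nothing beyond α₂β₂γε. The third αβ pair seems especially demanding, and δ apparently needs complete rings, so I could mistake missing rings for weak affinity. Evidence is thin and labs differ, so I must check our enzyme. I will assemble with ATP, ADP, ATPγS, AMP-PNP and no nucleotide, then look for M(γε) + 3[M(α) + M(β)] at identical settings. Absence counts only if ATP gives that peak. I will titrate into confirmed rings, trying ADP first.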